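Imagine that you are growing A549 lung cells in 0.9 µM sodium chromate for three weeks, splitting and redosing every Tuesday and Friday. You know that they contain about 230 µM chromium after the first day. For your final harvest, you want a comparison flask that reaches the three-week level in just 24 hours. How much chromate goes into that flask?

Most of you will say more, since cells trap chromium. But passaged cells can end up near a third of their first-day level, despite redosing and growing less. So measure before you choose. Pilot the long exposure for two weeks, checking weekly for a plateau at fixed density, medium volume and time after feeding. Subtract background from both burdens, then multiply 0.9 by the plateau over the first-day value. You might get only 0.3 µM. Support for that ratio is limited, so test doses around your estimate at the same density and interpolate.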